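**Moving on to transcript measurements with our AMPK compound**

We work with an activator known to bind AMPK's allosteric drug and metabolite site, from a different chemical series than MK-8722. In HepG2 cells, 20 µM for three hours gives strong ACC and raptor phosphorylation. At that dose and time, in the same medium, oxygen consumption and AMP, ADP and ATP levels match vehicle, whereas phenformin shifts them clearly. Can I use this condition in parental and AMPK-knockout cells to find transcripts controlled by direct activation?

**Best answer:** Yes, go ahead at 20 µM. A high dose becomes a problem when the activator also hampers mitochondria, as MK-8722 can at around 10 µM. AMP then accumulates and stimulates AMPK, and a knockout cannot tell that apart from the effect of drug binding.

Your cells respire normally and their nucleotides are unchanged under the very conditions you intend to use. Phenformin shows that your assays can pick up a disturbance. The energy stress that would confuse the interpretation is therefore absent. Concentration limits belong to individual compounds, and you have no reason to borrow the one for MK-8722.

Treat both lines with compound or matched vehicle for three hours, using independent biological replicates. Extract the RNA and test for an interaction between genotype and treatment, correcting for multiple comparisons. Responses present in the parental line and lost in the knockout can reasonably be assigned to direct AMPK activation. Any that remain in the knockout should be reported as AMPK-independent. Include your respiration and nucleotide measurements with the results.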